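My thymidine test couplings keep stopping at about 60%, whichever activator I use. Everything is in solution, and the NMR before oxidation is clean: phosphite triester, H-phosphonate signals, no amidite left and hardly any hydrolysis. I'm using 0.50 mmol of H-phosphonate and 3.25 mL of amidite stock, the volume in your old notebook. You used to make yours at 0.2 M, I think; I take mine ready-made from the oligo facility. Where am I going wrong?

You're probably running out of amidite. At 0.2 M, 3.25 mL gives 1.3 equivalents, but synthesizer stocks are commonly 0.1 M, which gives only 0.65. That fits 60% conversion with no amidite left, little hydrolysis and no effect of changing activator.

Ask the facility for the concentration, or measure it by quantitative phosphorus NMR against triphenyl phosphate. If it's 0.1 M, use 6.5 mL and allow a little longer for the dilution, or weigh out 0.65 mmol of solid and dissolve it in dry acetonitrile to 3.25 mL.

If you have a reaction that's still dry and unoxidized, add another 3.25 mL with matching activator. It should finish within about fifteen minutes, which also confirms the diagnosis.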